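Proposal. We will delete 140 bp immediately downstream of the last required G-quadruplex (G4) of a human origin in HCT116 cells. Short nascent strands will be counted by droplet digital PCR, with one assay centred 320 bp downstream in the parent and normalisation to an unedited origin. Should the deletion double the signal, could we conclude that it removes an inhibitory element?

Review. Modest differences in amplification efficiency are little concern, since droplets are scored at endpoint.

However, the edit also changes what the assay samples. When groups are observed in different parts of an uneven whole, the contrast between parts gets attributed to the groups. In ancient dental plaque, pooling two related bacteria, one commoner in older samples, makes a changing species mix look like recent gene acquisition. Here the unnoticed substitution is a site 180 bp from the G4 for one at 320 bp. If the nearer site lies higher on the peak, a doubling needs no inhibitor.

The conclusion would therefore be premature. In chicken cells, nascent-strand qPCR signal can change about twofold over less than 200 bp. The evidence is slender and may not transfer, so please test it. Add an assay 140 bp further downstream, placing the mutant's readout at 320 bp, and verify both assays on genomic DNA. Profile at least two independent clones. A real gain should persist at several matched distances, whereas a positional one should vanish.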